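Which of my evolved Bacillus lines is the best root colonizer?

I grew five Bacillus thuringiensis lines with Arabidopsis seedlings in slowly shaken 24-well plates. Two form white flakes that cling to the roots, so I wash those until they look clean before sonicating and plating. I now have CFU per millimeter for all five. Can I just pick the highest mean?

Not yet. Those flakes may be root biofilm, so washing until clean can make your strongest colonizers look ordinary. Sonication cannot recover what you poured away.

Repeat with two slow dips for every line, photographing spare roots before and afterward. Also place colonized, dipped seedlings beside sterile ones in fresh medium, with no other inoculum. After 48 hours at about 90 rpm, dip the new roots, disperse their bacteria and plate. If the two rankings conflict and the photographs show heavy shedding, read the direct counts as minimums and favor the best spreader.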